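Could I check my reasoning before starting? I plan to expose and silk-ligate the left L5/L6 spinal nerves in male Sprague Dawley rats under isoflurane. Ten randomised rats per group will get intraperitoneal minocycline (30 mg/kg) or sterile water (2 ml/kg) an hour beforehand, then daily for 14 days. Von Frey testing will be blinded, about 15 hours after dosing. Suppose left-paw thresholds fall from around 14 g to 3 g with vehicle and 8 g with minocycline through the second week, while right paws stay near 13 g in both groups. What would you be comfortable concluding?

My first thought is that, without a sham group, some of the fall in threshold could come from the exposure itself or from the daily injections. Muscle retraction and bone removal near the spinal nerves can sensitise the paw on that side, but this is usually mild and fades over days. To explain these numbers, it would have to hold thresholds at 3 g through the second week, which is characteristic of nerve ligation and unlikely from exposure alone. Roughly half a millilitre of intraperitoneal water may irritate briefly, but any general sensitisation should also affect the right paws, and they stay near 13 g. Both groups also share the surgery and injection schedule, so I don't see either explaining the gap between them.

I also wonder whether minocycline could simply make the rats less responsive, through sedation, abdominal discomfort or acute analgesia. That would have to be substantial to lift thresholds from 3 g to 8 g. Testing 15 hours after dosing avoids peak drug levels, and the matching right paws argue against general dulling. Those paws are near the usual 15 g cutoff, so they could hide a small effect, but I think one large enough to account for this result is unlikely.

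I would therefore be comfortable concluding that minocycline, started before ligation and continued daily, partly attenuates ipsilateral mechanical hypersensitivity through the second week in male rats, with no evident change in contralateral thresholds. The fall is 6 g instead of 11 g, or roughly 45% smaller on the gram scale, though I would report the thresholds themselves because the filaments are spaced logarithmically. The design supports that claim as it stands. Whether the benefit depends on microglia, outlasts treatment or extends to established hypersensitivity would each be a separate question.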